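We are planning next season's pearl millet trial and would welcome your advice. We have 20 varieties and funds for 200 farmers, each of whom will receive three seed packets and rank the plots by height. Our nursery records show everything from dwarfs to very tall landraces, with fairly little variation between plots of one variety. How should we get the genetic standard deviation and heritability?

Settle replication before packing seed. Use the nursery records to approximate genetic SD divided by residual SD, allowing for noisier farm plots. Your 30 farms per variety should generally cover a ratio under two. Yours sounds higher, which may require more than 100 each, or upwards of about 670 farmers.

Otherwise the tallest and shortest millets will seldom be ranked out of place. Their estimates will be so imprecise that the weighted analysis nearly ignores them, biasing genetic SD downward.

Treat those numbers as guides from single-environment simulations. Simulate heights at your expected ratio and higher, rank them, and compare bias and failed fits across trial sizes.

After harvest, fit a Thurstonian model with unit residual variance and one mean fixed at zero. Compute quasi-variances q and check whether they blow up for extreme varieties. Retaining every variety, fit random variety effects by REML with weights 1/q. Heritability is 1 − v/(2 × genetic variance), where v averages the prediction error variances of variety differences.

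If adequate replication is unaffordable, promise only the height order.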